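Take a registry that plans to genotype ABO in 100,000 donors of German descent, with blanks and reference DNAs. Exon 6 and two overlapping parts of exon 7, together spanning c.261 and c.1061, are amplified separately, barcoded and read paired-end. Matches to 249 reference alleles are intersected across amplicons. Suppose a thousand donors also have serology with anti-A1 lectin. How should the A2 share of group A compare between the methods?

Let's follow one donor's two ABO copies. Their sequences survive transport and extraction unchanged, but once we amplify the pieces separately, each loses its connection to its neighbours. Could we then put the A2 deletion, c.1061delC, on the wrong chromosome?

The exon 7 overlap restores some linkage, and reference matching excludes most other combinations. A donor with c.261delG and c.1061delC is overwhelmingly likely to carry ordinary O and A2 alleles, rather than A1 and a rare O bearing both deletions. Such alternatives would need to affect roughly a tenth of apparent A2 donors to shift the share by two points. In Germans they should be much rarer, so we can resolve them by frequency.

Now we follow the red cell. One A1 allele supplies enough transferase to make it react with lectin, so we must score A1/A2 donors as A1. Rough allele frequencies of 0.21 for A1, 0.07 for A2 and 0.65 for O then make just over a fifth of group A phenotypically A2.

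We should expect close agreement, at about 20% by both methods, with a few discrepancies from weak or intermediate subgroups. The roughly 430 group A donors with serology give about four points of sampling uncertainty either way, and agreement within those same donors should be tighter.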